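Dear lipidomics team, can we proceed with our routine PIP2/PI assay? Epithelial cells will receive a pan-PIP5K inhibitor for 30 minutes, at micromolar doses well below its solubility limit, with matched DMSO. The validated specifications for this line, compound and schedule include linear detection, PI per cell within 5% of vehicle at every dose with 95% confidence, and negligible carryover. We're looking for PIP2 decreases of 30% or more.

Underdosing is the common concern with these compounds, but you are already in the micromolar range that cells need. We also ask, whenever one cell component is scaled to another, whether treatment moves both, because parallel declines cancel. Two days of PIP5Kα/γ knockdown can do this by lowering PI, so that lost PIP2 looks preserved.

That error needs a PI shift large enough to affect the conclusion. Your brief treatment is validated to exclude one, and 5% could neither create nor conceal a 30% decrease.

Please send the samples as planned. We'll add our usual internal standards and report PIP2/PI against vehicle at each dose, since stable PI gives better precision than protein would.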